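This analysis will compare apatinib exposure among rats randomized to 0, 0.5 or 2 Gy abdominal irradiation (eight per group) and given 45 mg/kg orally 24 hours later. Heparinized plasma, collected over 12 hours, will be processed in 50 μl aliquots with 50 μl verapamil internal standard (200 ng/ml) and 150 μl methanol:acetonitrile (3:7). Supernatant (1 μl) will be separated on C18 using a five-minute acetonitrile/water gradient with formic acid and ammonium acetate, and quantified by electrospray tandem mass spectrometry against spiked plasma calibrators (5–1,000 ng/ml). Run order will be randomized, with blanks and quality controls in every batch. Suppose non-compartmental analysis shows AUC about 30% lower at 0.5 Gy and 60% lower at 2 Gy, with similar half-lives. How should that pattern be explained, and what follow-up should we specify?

Let's start with oral AUC, which equals dose times bioavailability divided by clearance. Half-life depends on distribution volume divided by clearance. If clearance alone explained a 60% fall in AUC, it would rise 2.5-fold, and half-life should drop to about 40% of control. Similar half-lives therefore point towards less drug reaching the circulation. Clearance and volume could rise together, for example through reduced protein binding, but that would require a large change within a day of modest irradiation.

Could we be measuring ion suppression? Verapamil will not track apatinib's matrix effects perfectly, and irradiation can alter plasma. However, we dilute fivefold, inject the equivalent of only 0.2 μl of plasma and run a gradient. A selective 60% signal loss, graded with radiation dose, is unlikely under those conditions, and randomized run order deals with drift.

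We should also consider timing, because abdominal irradiation can slow gastric emptying and push absorption beyond 12 hours. Hiding that much exposure should leave a later peak and a flatter tail. Similar half-lives argue against it, provided the terminal phase is well defined and the extrapolated area is below roughly 20%.

We should therefore read the pattern as a real, dose-dependent fall in exposure, most likely from lower oral bioavailability. Reduced intestinal absorption is the leading candidate, although these curves cannot separate it from greater efflux or first-pass metabolism. For follow-up, we should specify intravenous and oral dosing at each radiation level, with sampling to 24 hours or beyond and a measurement of unbound fraction. We expect little change in intravenous AUC and a fall in absolute bioavailability. We can then locate the loss using faecal parent drug, plasma metabolite-to-parent ratios, gastric emptying, intestinal histology and permeability, and gut and liver CYP3A and P-glycoprotein activity.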